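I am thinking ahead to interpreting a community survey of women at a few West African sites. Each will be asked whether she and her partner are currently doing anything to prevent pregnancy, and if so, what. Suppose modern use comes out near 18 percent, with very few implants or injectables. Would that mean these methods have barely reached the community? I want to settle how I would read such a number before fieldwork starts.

These data arise when a woman hears a broad question and decides what to mention. My 18 percent would therefore be volunteered use, which wouldn't establish poor uptake. At selected sites in Ghana, Nigeria, DRC and Kenya, following up with a description and question for each method usually lifts reported modern use a few points, occasionally more than ten. Implant and injectable reports can roughly double.

Labs differ on this, and some find no modern gain, so I should test it at my sites. My pilot will keep the broad question, then cover every unnamed method with every woman, logging those answers separately.

A higher figure might reflect either missed users or false reports. With permission, I'll look up implants and injectables in clinic records. Similar confirmation for prompted and volunteered reports would point to missed use, while much lower confirmation for prompted ones would suggest overreporting.

I'll show both estimates under most-effective-method and any-use counting, since that choice can decide whether modern or traditional use gains more. I'll describe uptake as low only if both estimates are low.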